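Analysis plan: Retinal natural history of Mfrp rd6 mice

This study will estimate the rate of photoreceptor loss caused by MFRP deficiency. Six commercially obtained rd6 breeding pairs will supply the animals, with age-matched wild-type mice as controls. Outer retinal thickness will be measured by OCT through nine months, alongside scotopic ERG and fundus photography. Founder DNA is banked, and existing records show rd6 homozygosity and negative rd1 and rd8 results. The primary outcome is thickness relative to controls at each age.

Founder eligibility will be settled before mating. Pde6b exon 13 will be amplified from each banked sample and Sanger sequenced for rd10 (c.1678C>T). Coding-strand calls will be wild-type for C, heterozygous for overlapping C and T, and homozygous for T. Only litters from two wild-type parents will enter the primary analysis, and carriers will be replaced.

The existing records are insufficient because rd1 testing at exon 7 cannot detect rd10, which purchased rd6 stock may carry. Carrier pairs yield about 25% homozygotes, in which the outer nuclear layer is undetectable by six weeks. Including them would greatly overstate the effect of MFRP deficiency. The frequency of this contamination is unknown, as the evidence is limited to one colony.

To detect mutations outside the panel, first litters will undergo OCT at four and six weeks, with individual values plotted by parentage before averaging. Detachment or severe thinning in a subset will trigger repeat genotyping. Unexplained cases will prompt whole-genome sequencing of affected and unaffected relatives at about 30-fold coverage. Coding variants will be prioritized under recessive and dominant models and confirmed in additional mice.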